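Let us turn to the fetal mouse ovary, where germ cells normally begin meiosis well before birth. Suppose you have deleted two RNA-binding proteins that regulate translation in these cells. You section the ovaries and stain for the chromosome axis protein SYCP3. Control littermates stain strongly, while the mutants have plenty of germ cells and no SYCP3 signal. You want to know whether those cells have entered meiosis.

Stain for an independent meiotic marker, such as DMC1, and examine the chromatin for prophase morphology, with littermates alongside. If both indicate entry, score entry even without SYCP3. Call a block only when the independent readouts are negative too. Why? Losing RNA regulators can erase a marker while sparing the transition. Worm gld-1 gls-1 mutants lack detectable HIM-3, another axis protein, yet phospho-SUN-1, reduced nucleoplasmic REC-8 and crescent nuclei reveal entry. That precedent rests on one allele combination, so in your mice it is a possibility to test.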